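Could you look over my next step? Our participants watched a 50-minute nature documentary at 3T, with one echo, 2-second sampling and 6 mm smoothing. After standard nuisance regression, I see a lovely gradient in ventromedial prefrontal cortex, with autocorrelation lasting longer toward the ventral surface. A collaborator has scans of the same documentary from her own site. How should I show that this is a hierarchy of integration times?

First find out how much of the gradient remains once you regress out temporal signal-to-noise ratio (tSNR). Your slow end points toward the sinuses, where signal is weakest. With preprocessing like yours, poor signal appears to act as slow noise, lengthening autocorrelation where white noise would shorten it. That alone could draw your gradient.

Make a tSNR image by dividing the temporal mean from before nuisance regression by the temporal standard deviation. Scatter the voxel decay times against it. The negative relationship can be strong, but reports from different groups are mixed, so let your plot tell you whether it applies. Then fit a line and subtract each voxel's predicted decay time from its observed one.

Ask your collaborator to do likewise with her own fitted line, and correlate your adjusted maps in a common space. Compare their layout, since absolute durations can differ twofold between acquisitions. If the gradient survives at both sites, call it reproducible beyond tSNR, while acknowledging that a shared anatomical artifact remains possible. If it vanishes, these data cannot separate a hierarchy from signal quality.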